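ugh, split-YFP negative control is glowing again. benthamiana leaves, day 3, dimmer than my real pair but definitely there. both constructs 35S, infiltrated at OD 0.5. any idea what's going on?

Most likely the YFP halves are assembling on their own. With two 35S constructs at OD 0.5, there's plenty of protein by day 3, and because reassembly is essentially irreversible, chance encounters build into real signal.

First, look at an empty-vector patch with the same settings. If that glows too, or the signal follows damaged cells, it's autofluorescence, so image away from the syringe mark and collect at about 520 to 550 nm. If it's dark, try each construct at OD 0.05, 0.1 and 0.2, leave out p19 if you use it, and image at 36 to 48 hours. Put the pair and control on the same leaf, and use the dose where the pair is still clear and the control fades.

The control itself could also be the problem. An unfused YFP half often accumulates far more than a fusion, so use a binding-site mutant or a related noninteractor in the same compartment, and confirm expression by western. If only one control strain misbehaves, restreak it and check the plasmid.

Some residual glow is normal. Co-express an RFP and compare YFP/RFP ratios across at least three plants at fixed settings. If the gap stays small, move to a weaker promoter or the ratiometric 2in1 vectors, and test the interaction by co-IP or split luciferase.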